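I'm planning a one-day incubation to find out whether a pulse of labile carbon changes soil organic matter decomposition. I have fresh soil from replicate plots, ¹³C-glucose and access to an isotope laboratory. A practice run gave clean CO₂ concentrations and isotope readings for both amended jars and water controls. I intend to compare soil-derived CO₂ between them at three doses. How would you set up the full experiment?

The biggest improvement is to measure gross nitrogen mineralisation at the same time. Given sugar, microbes can respire less native carbon yet liberate several times more nitrogen from organic matter. Your gas data would then suggest a slowdown that may not exist.

1. Keep your gas jars, and add three extraction jars per replicate of each treatment, controls included. Keep moisture equal.
2. Label the extraction jars evenly with about 3 mg N per kg as 99 atom% ¹⁵NH₄Cl.
3. Extract with 1 M KCl straight away, after 4 hours and after 24 hours.
4. Ask the laboratory for ammonium-N per soil mass (M) and its ¹⁵N atom% excess (E). Concentration alone is insufficient because uptake masks production.
5. For each interval t, compute the gross rate as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).
6. Present both fluxes as differences from the controls.

If they move together, your conclusion is stronger. If carbon goes down and nitrogen up, call it decoupling. Support for this pattern is narrow, and fertile soils may differ, so check it across your doses.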